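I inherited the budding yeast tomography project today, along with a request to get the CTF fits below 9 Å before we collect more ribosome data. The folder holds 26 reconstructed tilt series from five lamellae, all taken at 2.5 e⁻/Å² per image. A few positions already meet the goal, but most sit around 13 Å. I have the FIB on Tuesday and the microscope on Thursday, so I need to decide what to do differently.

My instinct is to double the exposure, but at these doses I would expect that to buy only a more confident fit of the untilted images. How far the fit reaches goes with lamella thickness, so Tuesday is the session that matters.

Before then, I will measure thickness in every tomogram and plot it against the fitted resolution of the view perpendicular to the lamella. Wherever the trend crosses 9 Å is my milling target. A correlation guarantees nothing, so on Thursday I will check both thickness and fitted resolution again.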